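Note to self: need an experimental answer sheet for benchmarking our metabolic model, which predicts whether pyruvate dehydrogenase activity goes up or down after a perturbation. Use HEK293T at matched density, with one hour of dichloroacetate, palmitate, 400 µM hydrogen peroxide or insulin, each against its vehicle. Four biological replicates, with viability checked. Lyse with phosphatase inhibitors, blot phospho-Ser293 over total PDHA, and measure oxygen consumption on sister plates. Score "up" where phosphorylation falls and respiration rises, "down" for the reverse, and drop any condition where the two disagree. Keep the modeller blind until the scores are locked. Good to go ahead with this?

Each treatment is meant to differ from its vehicle in pyruvate dehydrogenase activity, but both readouts can respond to other differences. Ser293 phosphorylation reports one regulatory input, and oxygen consumption sums the oxidation of every fuel.

Dichloroacetate is the straightforward case, since inhibiting the kinases should lower phosphorylation and increase pyruvate oxidation. Even there, pyruvate may displace glutamine without raising total respiration. Palmitate can suppress the enzyme while sustaining respiration through fat oxidation, so a true decrease could be discarded. Insulin can alter glucose supply and ATP demand independently of the complex.

Peroxide is the most troublesome. It can inhibit the kinases, lowering phosphorylation, while oxidising the lipoyl groups required for catalysis. The blot could then suggest activation of an impaired enzyme, although laboratories report mixed results on this effect. Respiration cannot arbitrate, because peroxide can also inhibit aconitase, deplete NAD and change proton leak. All of this can happen in cells that remain viable at one hour.

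Matched density and phosphatase inhibitors deal with culture differences and dephosphorylation after lysis, and blinding prevents tuning to the answers. None makes the readouts specific. Dropping disagreements does catch some wrong labels, but it could plausibly remove both palmitate and peroxide, leaving only expected increases. A model that always predicts “up” would then score perfectly. Agreement could also arise through unrelated effects on the two measurements.

The scoring should change before the experiment proceeds. Keep the treatments, replication and blinding, but replace respiration with a short uniformly labelled carbon-13 glucose time course at the end of the hour. Estimate flux through the complex from the initial formation of doubly labelled acetyl-CoA or citrate, accounting for pool sizes and pyruvate enrichment so that altered glycolytic labelling is not mistaken for altered activity. Use pyruvate-free medium in all arms, because added pyruvate consumes peroxide. Score each condition as up, down or unresolved from that flux against its vehicle, and retain the blot as evidence about mechanism, with no power to exclude a condition.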